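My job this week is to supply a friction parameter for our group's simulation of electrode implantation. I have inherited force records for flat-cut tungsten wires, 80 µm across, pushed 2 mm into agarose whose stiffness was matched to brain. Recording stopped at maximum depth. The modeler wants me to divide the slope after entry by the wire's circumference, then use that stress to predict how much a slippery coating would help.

That division assigns the entire slope to friction, which I can't yet justify. A flat end can drive branching conical cracks and squeeze the gel beneath it. This can produce a slope tens of times that of a fine point opening a straight crack. If compression dominates, my parameter will exaggerate shaft drag. Still, lubrication sometimes removes most of the peak force, so I can't dismiss friction.

I need new runs. First I'll film bare and lubricated wires with DiI, 2 mg/mL in ethanol, allowing a few seconds for cracks to stain. Both conditions need imaging because lubricant might change the fracture. I'll also track the tip, since cones leave it well short of stage travel.

Next I'll record withdrawal. Sliding force divided by circumference times actual buried length gives a rough interfacial stress, adhesion included. Cones with little withdrawal resistance would point to compression.

Evidence for tungsten is preliminary and findings differ among labs, so my own footage must settle this. I'll label the parameter as agarose-specific, since equally stiff brain may fracture differently.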